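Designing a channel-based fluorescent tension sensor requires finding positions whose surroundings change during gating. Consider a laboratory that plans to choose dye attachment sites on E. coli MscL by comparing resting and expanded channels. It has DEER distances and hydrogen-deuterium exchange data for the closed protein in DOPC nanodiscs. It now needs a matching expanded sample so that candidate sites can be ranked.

Nanodisc measurements reflect confined lipids, whose bulk thickness can predict the wrong conformation. Short DMPC leaves MscL closed, so using it would rank sites by comparing two resting samples. Long, saturated DSPC instead favors flattening and expansion. Combine channel, MSP1D1 and DSPC in 1:1:80 molar proportions at room temperature, roughly 30 degrees below the lipid's transition, then extract detergent overnight at 4 °C. Because the evidence is limited to this channel and the cause is unsettled, confirm a repeatable DEER shift away from closed distances before ranking anything.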